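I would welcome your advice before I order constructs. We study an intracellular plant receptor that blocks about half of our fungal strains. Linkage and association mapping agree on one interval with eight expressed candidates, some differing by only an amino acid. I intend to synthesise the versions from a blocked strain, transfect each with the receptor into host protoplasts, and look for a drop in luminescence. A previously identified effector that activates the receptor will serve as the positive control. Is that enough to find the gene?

Order the colonising strain's versions too, and put your control effector into a second set of candidate wells. Your design assumes that blocked strains have something the receptor detects and the others lack it. It is also possible that all strains are detectable, but colonisers carry a suppressor. Both maps would then agree on the suppressor, because only it varies. Your order would omit its active allele, and your wells would offer no response for it to reduce.

Before ordering, look up the control effector's position, sequence and expression in your strains. If colonisers express an intact copy, take suppression seriously. If it falls within the interval and its variation accounts for blocking, the extra wells matter less.

Keep every candidate that differs in protein or expression, including those single substitutions, and leave off the signal peptides. Check that receptor plus effector kills in your hands, cutting back receptor DNA if it is lethal by itself. Stick with host protoplasts, as another species may not support signalling.

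Then split each preparation as follows.

| Constructs | Purpose |
|---|---|
| Receptor | Baseline, B |
| Receptor + effector | Death reference, D |
| Receptor + each allele | Recognition |
| Receptor + effector + each allele | Suppression, S |
| Each mixture without receptor | Toxicity and reporter effects |

Use the same amount of effector wherever it appears, and make up missing DNA with a neutral construct. Work out (S − D)/(B − D) separately for each preparation.

You have a suppressor if the colonising version restores some light, the blocked version does not, and both leave the baseline alone. Do not demand full recovery. If only the blocked version kills, and it needs the receptor to do so, your original idea was right.

Finish by matching the tested alleles against all your strains' phenotypes, without assuming anything about other variants. That supports the gene's identity, although it will not reveal the mechanism.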